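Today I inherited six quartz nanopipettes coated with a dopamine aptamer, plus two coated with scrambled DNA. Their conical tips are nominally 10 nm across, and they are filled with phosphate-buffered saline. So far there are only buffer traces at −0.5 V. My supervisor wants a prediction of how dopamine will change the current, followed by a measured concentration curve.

Polarity is the biggest decision, and I should not simply keep the existing setting. A contracting DNA layer concentrates fixed charge, enlarging the high current and shrinking the low one. It probably slows ions too, shrinking both. I can expect near cancellation on the high-current branch and a decrease of roughly a tenth on the low-current branch. That is the one to read.

1. I will run full sweeps, referencing the inner electrode to the bath, and compute r = log10(|I(+V)|/|I(−V)|). A good coating should give about −0.5, making positive bias the low branch.

2. I will confirm the direction of switching by quartz crystal microbalance or molecular dynamics. A frequency rise on binding suggests contraction and water loss. I expect about 1 nm of contraction, but dopamine's charge cannot tell me that. Expansion would raise the low current.

3. I will check that the pore radius is near the layer thickness, around 5 nm. A tip that is really 20 nm wide might not respond.

4. I will save a sweep at each concentration and calibrate (I − I0)/I0 at +0.5 V, with I0 measured in buffer. My standards must start very dilute, since the response can saturate far below the solution dissociation constant. I won't force an equilibrium isotherm through them.

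5. For the prediction, I will model a charged layer that ions can penetrate. As its thickness goes from h0 to h, charge density becomes ρ = ρ0·h0/h and internal diffusivity becomes D = D0·h/h0. Scaling only the charge would underestimate the response.

6. I will check that dopamine makes r more negative, leaves little trend at negative bias, and does nothing to the scrambled pipettes.

The diffusivity rule is an assumption, so I will present the prediction as qualitative. Support is limited to two aptamers and one pipette design. If we change salt, geometry or surface charge, I will compare polarities afresh.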